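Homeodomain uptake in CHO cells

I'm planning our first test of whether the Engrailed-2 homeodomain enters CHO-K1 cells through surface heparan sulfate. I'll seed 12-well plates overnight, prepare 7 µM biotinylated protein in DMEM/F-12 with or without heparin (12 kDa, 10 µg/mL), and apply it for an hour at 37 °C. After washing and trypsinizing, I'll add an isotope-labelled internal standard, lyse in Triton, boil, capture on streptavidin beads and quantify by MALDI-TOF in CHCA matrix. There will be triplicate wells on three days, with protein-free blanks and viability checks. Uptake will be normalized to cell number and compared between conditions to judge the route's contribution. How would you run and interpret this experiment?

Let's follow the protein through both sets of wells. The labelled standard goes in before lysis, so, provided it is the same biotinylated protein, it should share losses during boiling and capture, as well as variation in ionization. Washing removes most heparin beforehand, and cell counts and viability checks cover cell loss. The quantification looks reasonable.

What does the protein become when it meets this much heparin? At 10 µg/mL, 12 kDa chains are about 0.8 µM, against 7 µM protein, or roughly eight proteins per chain. A chain probably holds only three to five, so some protein stays free while every chain is crowded and nearly neutralized. Such complexes repel each other weakly, and protein can bridge them into large aggregates. At 37 °C, cells could endocytose these, taking in many molecules at once, beyond the reach of trypsin. Our competitor might therefore raise uptake, even if free protein normally enters through heparan sulfate, though results on this differ between labs. With chains in excess, complexes should instead stay small and negatively charged, and competition should win. The ratio alone cannot tell us which way the low dose will go.

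I would keep the assay but replace the single dose with 0, 3, 10, 30, 100 and 500 µg/mL heparin, reaching about six chains per protein. We should judge the route at the top doses, where strong inhibition would support heparan sulfate involvement without proving it. A rise at low doses would suggest uptake of aggregates and would not refute that involvement.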